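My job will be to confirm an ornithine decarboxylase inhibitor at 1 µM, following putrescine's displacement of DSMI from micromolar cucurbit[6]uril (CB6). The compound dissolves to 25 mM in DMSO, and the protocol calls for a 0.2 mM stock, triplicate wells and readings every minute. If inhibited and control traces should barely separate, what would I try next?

The carrier would vastly outnumber my reporter, and such excess makes weak interference strong. Plant microscopists see something similar when salty washes leave antibody staining faint, probably by weakening binding. My equivalent is 0.5% DMSO, which would dim both traces and could make me discard a working inhibitor.

DMSO rivals DSMI for the CB6 cavity, costing half the signal at roughly 0.056% and most of the window at 0.5%, even with a matched control. So I'll make a 20 mM stock and dilute it through buffer, giving 1 µM at 0.005% DMSO. Without enzyme, vehicle and solvent-free wells should then be almost equally bright, and should drop similarly when I spike them with putrescine.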